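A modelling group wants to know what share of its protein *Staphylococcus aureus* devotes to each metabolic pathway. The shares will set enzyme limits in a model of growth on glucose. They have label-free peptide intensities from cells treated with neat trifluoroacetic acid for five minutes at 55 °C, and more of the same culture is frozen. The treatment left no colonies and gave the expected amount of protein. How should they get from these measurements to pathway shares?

The natural first move is to sum each pathway's intensities and divide by the total. To see what this assumes, follow a protein from cell to detector.

Its signal is approximately I = k × A × R × F, where k is a loading factor, A is cellular abundance, R is the fraction recovered as usable peptides and F is instrument response. Normalising removes k, but it cannot remove differences in R between proteins. When R is low enough, a protein goes undetected and the model may treat its enzyme as absent.

A colony count measures survival, and a cell can die without yielding digestible protein. A protein assay measures bulk material, without showing which proteins will become identifiable peptides. Neither establishes R.

To expose differences in R, hold everything else fixed and change the preparation.

1. Split one culture into six portions of about 2 OD units, which fixes A. Process three by the existing acid protocol.
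2. Heat three in 500 µL of 2% SDS at 95 °C for 10 minutes. Beat with 0.1 mm silica beads at 6.5 m/s for three 45-second cycles, resting for 90 seconds between them.
3. Clear these at 10,000 × g for 5 minutes, clean up on SP3 beads, reduce, alkylate and digest.
4. Run equal peptide loads identically. Turn off match-between-runs, which lets poor samples borrow identifications.
5. Compare fully cleaved peptides, replicate precision and coverage, defined as proteins with at least two peptides divided by protein-coding genes.

For *S. aureus*, be prepared for acid to give only about a third as many peptides. That estimate has narrow support, and incomplete wall disruption is an unproven explanation, so let your own comparison decide. Keep the existing data if depth is comparable. Otherwise, calculate approximate pathway shares from bead-beaten samples, treating undetected enzymes as unknown.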